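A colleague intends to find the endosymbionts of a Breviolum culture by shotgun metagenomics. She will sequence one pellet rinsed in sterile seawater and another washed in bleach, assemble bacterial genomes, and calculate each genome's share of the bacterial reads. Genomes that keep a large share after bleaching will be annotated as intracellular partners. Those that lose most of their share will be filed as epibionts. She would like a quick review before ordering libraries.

The sequencing can go ahead, but the filing rule could discard an endosymbiont. In 16S data, a chlamydial symbiont of Cladocopium goes from abundant to a few percent or less with bleaching, despite occupying the cell interior as well as the wall. Shotgun libraries also depend on the DNA left after washing, so a Breviolum resident might be missed in the same way. Real epibionts lose reads too, which leaves a loss ambiguous.

She should report both shares for each genome. Their ratio is not the fraction inside, because they refer to different totals.

For each abundant genome that declines, she should obtain a specific rRNA probe and perform fluorescence in situ hybridization on rinsed, unbleached cells, including an antisense control. She should then score internal and wall-bound signals in orthogonal sections through confocal stacks of a few dozen positive cells. Unambiguous internal signal shows at least partial intracellular residence. Signal solely at the wall shows attachment in the cells scored.

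I recommend annotating these genomes too, and filing them as closely associated, location unresolved, pending the images.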